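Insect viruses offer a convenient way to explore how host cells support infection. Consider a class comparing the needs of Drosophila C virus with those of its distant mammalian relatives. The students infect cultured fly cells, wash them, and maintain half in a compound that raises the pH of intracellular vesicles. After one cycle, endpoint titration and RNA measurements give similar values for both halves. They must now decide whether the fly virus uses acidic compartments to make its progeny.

An inhibitor experiment tests a dose together with a history of exposure. Cells that have spent hours in a compound may respond differently from cells that meet it at the height of viral synthesis. The former can give a full yield while the latter make far less RNA and few new capsids. Cellular compensation and injury from a sudden pH shift are both possible explanations, but neither is established. The evidence is narrow, and fly cells need their own test.

The appropriate design is a time-of-addition series. First chart a synchronized infection without drug. Next assign fresh cultures to five starting points: directly after adsorption, ahead of the exponential climb, in its middle, at its finish and after leveling off. Pair each with a mock medium change, use one harvest time, and express titer and RNA as log10(treated/control).

Values that become more negative with a later start reveal a drug-sensitive window. Linking that window to acidity requires vesicle pH measurements and a mechanistically different inhibitor. Values near zero throughout support independence, provided the compartments really were neutralized.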